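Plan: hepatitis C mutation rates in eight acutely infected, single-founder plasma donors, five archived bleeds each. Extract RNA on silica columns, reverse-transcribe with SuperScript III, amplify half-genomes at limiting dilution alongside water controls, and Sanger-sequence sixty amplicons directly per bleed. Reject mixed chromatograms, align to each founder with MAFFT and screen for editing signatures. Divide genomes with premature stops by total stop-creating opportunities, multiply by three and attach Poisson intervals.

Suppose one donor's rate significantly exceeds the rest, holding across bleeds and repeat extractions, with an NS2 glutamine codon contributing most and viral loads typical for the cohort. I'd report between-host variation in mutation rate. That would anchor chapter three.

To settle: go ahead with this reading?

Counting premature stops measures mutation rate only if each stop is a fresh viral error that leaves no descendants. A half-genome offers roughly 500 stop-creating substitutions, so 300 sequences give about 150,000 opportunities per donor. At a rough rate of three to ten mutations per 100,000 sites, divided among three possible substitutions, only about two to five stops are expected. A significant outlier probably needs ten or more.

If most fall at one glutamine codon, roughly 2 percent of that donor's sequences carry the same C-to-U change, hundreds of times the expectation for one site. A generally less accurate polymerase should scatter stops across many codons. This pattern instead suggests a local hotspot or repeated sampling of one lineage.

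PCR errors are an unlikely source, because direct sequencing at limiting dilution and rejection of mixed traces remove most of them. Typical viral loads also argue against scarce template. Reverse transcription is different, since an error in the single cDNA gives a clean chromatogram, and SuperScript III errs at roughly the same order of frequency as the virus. Yet ordinary errors by either enzyme fall hundreds of times short of explaining this site. An exceptional hotspot is possible, but it would have to appear in just one donor, and editing is already being screened for. Must these genomes represent separate events at all?

One mutation with descendants would explain the identical change, its confinement to one host and its return in successive bleeds and extractions. A stop prevents a genome from making all its own proteins, but intact genomes in the same cell may supply what is missing. That mechanism is an inference, but a propagated defective lineage is the simplest account of the pattern. Counting each descendant would inflate the rate, and Poisson intervals would wrongly treat the copies as independent evidence. If six of ten stops share an origin, there are only five events, which is within the expected range.

The proposed reading should not anchor the chapter. Pool all five bleeds within each donor and count each distinct stop, defined by position and substitution, once, keeping every sequenced genome in the denominator and treating any edited sites separately. At this depth, that should discard almost no independent events. Then recalculate the rates and intervals before comparing hosts, and report the NS2 stop as a probable persisting lineage.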